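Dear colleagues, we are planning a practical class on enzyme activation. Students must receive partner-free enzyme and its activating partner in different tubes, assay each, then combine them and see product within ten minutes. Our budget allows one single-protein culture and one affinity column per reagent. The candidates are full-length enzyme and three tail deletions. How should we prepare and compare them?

Your comparison involves fragments removed from their assembly, which can perform poorly for want of stabilising neighbours. Indeed, a truncated enzyme made alone may bind its partner without turning over, although it works when co-expressed, probably because the partner protects it early on.

That could happen to your deletions. It would mislead you, though, only if you took failure to mean that catalysis requires the tail. You need a protein that can be made alone and activated later, so one that depends on co-expression is unsuitable anyway.

Purify each protein separately, exactly as you will for the class. Mix equal concentrations of each candidate with saturating partner, include the unmixed controls, and follow product for ten minutes. Choose whichever gives the clearest reproducible activation at an adequate yield.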